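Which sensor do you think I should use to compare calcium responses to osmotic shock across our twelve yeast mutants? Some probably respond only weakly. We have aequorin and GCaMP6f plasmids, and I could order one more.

Use the aequorin you already have. It is well established for yeast osmotic shock, and has very low background, with no autofluorescence or bleaching and less trouble from pH changes than GCaMP6f. You need a luminometer with an injector, because the response peaks within seconds.

Load log-phase cells with about 5 to 10 µM native coelenterazine for one to two hours in the dark. Record a baseline, inject an equal volume of medium containing twice the final osmolyte concentration, and read at least once a second for two minutes. Try final NaCl concentrations of 0.4 and 0.8 M, with osmotically matched sorbitol to separate out salt effects.

Finish each well by discharging the remaining aequorin with roughly 1 M CaCl2 in 10 to 25% ethanol, checking that the detector doesn't saturate. Normalising to total light stops poor expression or loading from masquerading as a weak response. Run three independent transformants per strain, with wild type and medium-only injections on every plate.

If the weakest mutants remain near background, buy coelenterazine h for greater sensitivity and use it across the comparison. Aequorin's low affinity can hide small rises despite a good discharge, so save your plasmid order for retesting any that stay flat with a high-affinity sensor such as YC-Nano50 (CFP/YFP). Check that it isn't saturated at rest in your yeast, and use it only to establish whether they respond, since it compresses larger peaks. GCaMP6f is better than aequorin if you lack an injector, or need microscopy to distinguish a few strong responders from many weak ones.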